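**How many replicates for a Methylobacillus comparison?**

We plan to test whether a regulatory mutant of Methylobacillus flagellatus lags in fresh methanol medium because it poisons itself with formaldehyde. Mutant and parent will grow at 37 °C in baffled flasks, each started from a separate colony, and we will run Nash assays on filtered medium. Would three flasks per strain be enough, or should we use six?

**Best answer**

Pseudoreplication is the usual concern, but separate colonies give you independent cultures.

Before counting flasks, notice that your claim concerns one side of a membrane and your samples come from the other. A substance can collect outside because cells are overfull, or because they hold on to it poorly. Replication cannot separate these possibilities. If your mutant simply sheds formaldehyde, six filtrates would give you great confidence in a poisoning that isn't happening.

In Methylobacterium extorquens, a lagging mutant can release several times the usual formaldehyde while its internal pool and viability stay normal. For your organism that is only a suspicion, so check by measuring the pool directly.

Pilot three flasks per strain, inoculated near OD600 0.2. Throughout the lag, plate for viability and pellet 5 mL, keeping the supernatant for Nash. Bead-beat each drained pellet in a small, recorded volume of buffer, cooling between rounds, and assay the cleared lysate with Purpald. Multiply its concentration by the resuspension volume and divide by total cell volume. Poisoning should show as a pool above the parent's together with falling counts. Use the scatter in those two measurements to set your final replicate number.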